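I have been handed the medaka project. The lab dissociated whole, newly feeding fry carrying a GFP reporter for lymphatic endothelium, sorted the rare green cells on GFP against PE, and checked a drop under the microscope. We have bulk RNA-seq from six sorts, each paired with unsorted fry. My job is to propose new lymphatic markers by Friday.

My instinct is to remove stress genes and take the top twenty. But these fry have a working pancreas. Digestive cells that autofluoresce or weakly express GFP could pass both gate and microscope, in all six sorts.

Would a few matter? For an exclusive gene, enrichment is about (s·x + b)/(r·x + b), with s and r the cell type's shares of sorted and reference RNA, x its expression there, and b background. A hugely abundant enzyme approaches s/r, while a modest lymphatic transcript stays near one. So yes, enzymes could beat everything.

I will label the leaders by organ, set aside any digestive block, and flag genes that follow it across sorts. Then I will find the known lymphatic-restricted markers and pick candidates down to their depth, even if that means hundreds of rows. Those need in situ hybridization in intact fry, since qPCR on our RNA would repeat any contamination.

I don't know that medaka sorts suffer from this. Looking up trypsin, elastase and chymotrypsinogen is my first check.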